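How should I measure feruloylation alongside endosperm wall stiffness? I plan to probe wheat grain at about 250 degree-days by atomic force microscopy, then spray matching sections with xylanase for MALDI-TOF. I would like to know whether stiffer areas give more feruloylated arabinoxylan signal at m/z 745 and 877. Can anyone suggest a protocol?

Young wheat grain, in at least one cultivar at about your stage, gives no distinguishable feruloylated peaks with xylanase alone. It gives intense acetylated oligomers spaced 42 Da apart, and those at 743 and 875 have M+2 isotopes at your two masses. You could end up correlating stiffness with acetylation. When acetylxylan esterase is also present, weak peaks assigned by mass to feruloylated oligomers become visible in the average spectrum, so build your protocol around both enzymes.

1. Cut adjacent 60 µm sections and desalt your enzymes.
2. Prepare GH11 endoxylanase at 4.6 U/mL, both alone and with Orpinomyces CE6 acetylxylan esterase.
3. Spray each solution on its own section at 0.3 µL/mm², and incubate for 3 h at 40 °C in saturated humidity.
4. Compare the section averages. You must find the esterase dose yourself, so repeat with more until the acetyl ladders have gone.
5. Keep that dose if 745 and 877 still stand above noise. If they disappear too, do not call them ferulate, and test on mature grain whether your esterase removes ferulate.

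Make this comparison even if your instrument can separate the isotopes from the targets. Nobody has settled whether the esterase exposes ions that were already there or helps to form them, so resolving power alone might find nothing.

Expect the peaks to amount to less than roughly 1% of the nonferuloylated signal. That may not support a point-by-point match with stiffness, so inspect individual pixels before making a map. The treatment also wipes out acetylation information, and it has not been shown to preserve every ferulate group.

For your experiment, use the combined digest once it passes step 5, retain a xylanase-only neighbour for acetylation, and plan your stiffness measurements over regions large enough to give a clear averaged spectrum.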